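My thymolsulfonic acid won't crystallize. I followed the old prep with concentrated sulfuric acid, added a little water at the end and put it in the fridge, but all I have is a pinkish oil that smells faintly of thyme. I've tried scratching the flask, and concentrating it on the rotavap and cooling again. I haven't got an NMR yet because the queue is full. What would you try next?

I'd stop concentrating it and try isolating a salt. Most likely, leftover sulfuric acid and water are keeping your very soluble product oily. The rotavap won't remove sulfuric acid, and heating the wet mixture can reverse the sulfonation. The pink color is probably just trace oxidation.

First, add a few drops of the oil to 1 mL of cold water. A clear solution suggests it is mostly sulfonated, while cloudiness or droplets suggest free thymol, which also hinders crystallization. The smell alone means little, since traces are noticeable. TLC against thymol will settle it, with the sulfonic acid staying on the baseline in 4:1 hexane/ethyl acetate.

Then slowly add about a gram of oil to 3 mL of ice water, wash with a little toluene if thymol is present, and add an equal volume of saturated brine. Chill overnight, adding more NaCl if necessary, and rinse any solid sparingly with cold brine. If nothing separates, neutralize a fresh diluted portion with calcium carbonate, filter, and concentrate to get the calcium salt. Acid-form ion exchange resin will give you the free acid from that if needed.

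If the oil is largely thymol, repeat the sulfonation with fresh acid. If it is sulfonated but even the salts won't crystallize, suspect isomers or disulfonation, and save a neutralized sample for NMR.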